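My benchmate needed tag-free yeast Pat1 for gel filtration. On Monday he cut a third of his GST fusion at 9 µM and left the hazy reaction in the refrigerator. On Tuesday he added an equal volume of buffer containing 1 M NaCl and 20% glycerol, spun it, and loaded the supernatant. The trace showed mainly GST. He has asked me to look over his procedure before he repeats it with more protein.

His Pat1 was probably in the pellet. It condenses below 1 µM and resists salt and glycerol, so twofold dilution into that buffer could hardly help. Arginine dissolves these condensates, but waiting overnight increases the amount needed. He should cut fresh aliquots and, within an hour of the haze appearing, try pH-adjusted arginine at 0, 50, 100, 250, 500 and 750 mM. Yield is not guaranteed, so he should compare equal spun and unspun volumes on a gel. The lowest dose retaining nearly everything belongs in both his sample and his column buffer.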